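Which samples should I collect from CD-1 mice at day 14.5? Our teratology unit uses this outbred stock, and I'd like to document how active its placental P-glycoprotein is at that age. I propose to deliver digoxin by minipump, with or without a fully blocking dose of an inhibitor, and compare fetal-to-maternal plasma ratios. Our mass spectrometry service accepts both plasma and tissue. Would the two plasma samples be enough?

**Best answer:** A fetal ratio reveals a pump only if the probe responds to losing that pump at the placenta. Digoxin fails this requirement in late-pregnant FVB mice. There, P-glycoprotein deletion boosts its maternal brain-to-plasma ratio around fortyfold with hardly any fetal change, although paclitaxel's fetal ratio goes up several-fold. Should your stock behave likewise at day 14.5, you would record an active pump as nearly idle.

Add maternal brain, and pilot a few age-matched pregnancies with and without inhibitor. Deliver 230 µM digoxin subcutaneously at 1.0 µL/h for 72 hours. Keep digoxin if the fetal ratio increases several-fold. Troubleshoot the blockade and assay if both ratios stay flat. If only brain responds, move to paclitaxel and verify that inhibition raises its fetal ratio.

**Comment:** Do we actually know why digoxin acts like that?

**Reply:** The cause is unsettled. It might slip around the pump through gap junctions, the channels connecting the mouse placenta's two barrier layers. A second transporter is less likely. Your choice of probe doesn't depend on the explanation, so book the pilot.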